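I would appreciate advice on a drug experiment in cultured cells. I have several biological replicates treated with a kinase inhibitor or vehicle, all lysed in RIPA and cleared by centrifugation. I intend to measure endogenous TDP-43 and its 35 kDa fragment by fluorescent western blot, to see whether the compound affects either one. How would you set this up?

Each band's brightness reflects both how much protein is present and how well the primary antibody detects it. Full-length TDP-43 is plentiful, whereas resting cells hold very little fragment. Proteintech 10782-2-AP can reveal the first and miss the second, overlapping immunogen notwithstanding, so an active compound may look inert.

Make Abcam ab57105 your first choice. Separate the lysates on a 4–12% gel, transfer wet onto PVDF, and apply the antibody at 1:1,000 for a night at 4°C. Follow with near-infrared anti-mouse secondary.

Inspect the vehicle lanes before anything else, using an overexposed view. Their fragment must be bright enough to measure after losing more than half its intensity. This check matters because ab57105's advantage has not held for everyone. If the band is absent, try both antibodies side by side.

Then quantify each band from raw data where it is unsaturated, excluding spillover and subtracting nearby background. Normalise both bands to a loading control, and the fragment to full-length, expressing everything against vehicle. Your conclusions will apply to soluble protein only.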